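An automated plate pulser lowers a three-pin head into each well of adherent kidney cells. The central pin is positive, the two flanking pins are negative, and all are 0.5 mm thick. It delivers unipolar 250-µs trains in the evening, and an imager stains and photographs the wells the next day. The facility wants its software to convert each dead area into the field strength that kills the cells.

A lesion's edge marks where the local field just reached the lethal value, whatever the pin arrangement. In a uniform conductor, the field at position x equals the voltage V times e(x), the field simulated at 1 V. Hence the threshold is V × e(x_border).

This equality first requires that the liquid stay uniform. Long lethal trains can insulate thin cathodes with gas, unpredictably changing the field even at the central pin. So widen both negative pins, trying 1.2 mm, and keep the anode thin.

It also requires that the photographed edge be the killing edge. Overnight, detachment and repopulation can move it inward, where e is larger, raising the estimate. So schedule propidium staining 2–4 hours after pulsing.

Then simulate the rebuilt head, well, and liquid depth. Evaluate e about 5 µm above the floor at the anode's lesion edge, perpendicular to the pin row.

Evidence across laboratories is mixed, and that diameter is only a starting point from two-needle setups. Verify that no bubbles form, that lesions peak in your window after resealing, and that two voltages yield one threshold.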